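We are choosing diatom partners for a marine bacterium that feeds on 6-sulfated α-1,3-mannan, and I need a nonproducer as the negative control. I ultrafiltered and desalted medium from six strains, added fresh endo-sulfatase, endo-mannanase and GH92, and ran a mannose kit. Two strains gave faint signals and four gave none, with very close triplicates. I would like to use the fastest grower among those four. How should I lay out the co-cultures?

Hold off on choosing that control, because any of the four could be a producer. Active enzymes can fail completely on desalted exudate, and triplicates would fail alike. Your kit also misses their main product, mannose-6-sulfate. Treat those results as inconclusive and rescreen all six strains.

1. Most importantly, fractionate about 200 mL of each filtrate by anion exchange. Start with a 1.35 M NaCl wash and a 2.5 M elution, but collect salt steps and locate mannose by acid hydrolysis, since strains may differ.
2. Desalt and digest alongside heat-inactivated controls. Add an exo-acting mannose-6-sulfate sulfatase before using the kit.
3. Calibrate with digested pure mannan and correct for measured column recovery.
4. Spike standard into each negative fraction and into buffer. Purify further if the fraction gains less signal. This check matters because the inhibition is only thinly documented.

Then pair the bacterium with a confirmed producer and a strain whose negative passed these checks, including diatom-only and bacterium-only flasks. Remember that your control may still secrete other mannans.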